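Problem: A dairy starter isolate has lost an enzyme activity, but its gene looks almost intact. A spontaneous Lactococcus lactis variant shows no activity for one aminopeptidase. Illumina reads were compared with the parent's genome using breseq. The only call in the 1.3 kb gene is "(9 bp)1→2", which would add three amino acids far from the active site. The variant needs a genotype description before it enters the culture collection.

Likely cause: The gene probably contains a whole insertion sequence (IS). Lactococci carry active elements, many of which copy a few target bases as they insert, leaving one copy on each side. Short reads cannot cross the element, and breseq may list the repeated bases without naming anything between them. A length divisible by three therefore gives no assurance that the protein survives.

Action: Record a probable IS interruption, and compare 9 bp with the target lengths of the strain's elements. Examine clipped reads and mates to see whether the two flanks lead into opposite ends of an element. Then amplify parent and variant with unique flanking primers, allowing extension for several kilobases.

Interpretation: A product enlarged by roughly 0.5–2 kb, occasionally more, supports insertion. Sanger-sequence both ends for identity and orientation. A nearly unchanged product, with reads crossing both adjacent copies into unique DNA on each side, supports a true tandem duplication. How often such calls conceal elements is unknown, so check before depositing the genotype.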